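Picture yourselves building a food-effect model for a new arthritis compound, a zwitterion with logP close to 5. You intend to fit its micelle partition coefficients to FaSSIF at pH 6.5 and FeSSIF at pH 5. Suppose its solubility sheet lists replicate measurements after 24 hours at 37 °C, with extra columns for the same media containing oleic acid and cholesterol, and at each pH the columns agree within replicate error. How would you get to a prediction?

You may have heard a warning about drugs like this, so let's recall where it applies. With GSK3640254, putting oleic acid in fasted medium takes away roughly half the solubility. Fit that drug's coefficients to standard media and you predict too much fasted exposure, and hence too little gain from food. The likely explanation is that those media overstate what the micelles hold. Its fed predictions look fine either way, so you would fit it to media with oleic acid and cholesterol even if the fed curve gave you no cause for worry.

Now look at our sheet. The extra lipids leave solubility unchanged at pH 6.5 in the fasted medium and at pH 5 in the fed medium. Those are exactly the two conditions we will fit. The software receives essentially the same numbers whichever columns we choose, so it will return essentially the same coefficients. Agreement in only one state would not have settled the matter, because both measurements feed the same fit. We have both.

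So we work in the ordinary way. First, take the fasted solubility from standard FaSSIF, with its 3 mM taurocholate and 0.75 mM phosphatidylcholine. Second, take the fed solubility from standard FeSSIF, with 15 mM and 3.75 mM. The incubation time and temperature are already what we need, so nobody has to return to the bench.

Third, fit one neutral and one ionized coefficient to those two values together. The extra columns have done their job and stay out of the fit. Fourth, put the fitted fasted solubility next to the measured one to see how well it is reproduced. Finally, use that one set of coefficients to simulate both states, and divide fed exposure by fasted exposure.

For this compound, go ahead with standard FaSSIF and FeSSIF.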